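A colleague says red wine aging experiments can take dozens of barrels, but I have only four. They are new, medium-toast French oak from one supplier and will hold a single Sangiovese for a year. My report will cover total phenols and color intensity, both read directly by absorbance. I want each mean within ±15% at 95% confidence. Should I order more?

Ordering dozens would size your experiment for something you are not measuring. Those counts arise when anthocyanins in aged wine are estimated by subtracting sulfite-resistant color from total pigment color. That small remainder can have a coefficient of variation (CV) of 30–50%, which justifies piloting another assay.

Your two direct readings involve no such subtraction and typically have CVs near 3%. The ordinary margin, t × CV/√n, is 3.18 × 3/2, or about ±5%. Keep your four barrels, measure each separately, and report the interval you obtain.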